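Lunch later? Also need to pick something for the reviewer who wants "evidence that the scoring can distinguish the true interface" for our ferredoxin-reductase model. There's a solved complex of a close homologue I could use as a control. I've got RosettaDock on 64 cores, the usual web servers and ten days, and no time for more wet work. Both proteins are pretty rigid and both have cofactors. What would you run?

I'd redock the homologous complex blind, then run the identical protocol on your pair and show the two score versus RMSD plots side by side. That should leave you time for lunch.

Use unbound structures for the control if they exist. Otherwise, separate and repack the partners, and say so. Keep the iron-sulfur cluster and flavin in both systems, and check on day one that they survive a ten-decoy test, since their parameters are the likeliest holdup.

Get global poses from ClusPro or ZDOCK without restraints, restoring any dropped cofactors. Take the top 10 to 20 clusters, plus your model or the native, and run 1,000 local RosettaDock decoys from each with 3 Å and 8° perturbations. Top clusters or random starts can miss deeper false funnels and flatter the score, so also run four independent low-resolution replica-exchange searches per system in RosettaScripts. Drop the hottest level and clashing poses, and refine the rest with the same refinement settings. Time a small batch first, and aim to finish by day seven.

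Plot interface score against interface RMSD, to the crystal structure for the control and to your model for the target. You want the proposed interface to form a deeper funnel than equally refined alternatives from either search. If the replica runs disagree or run out of time, claim only that it beats the alternatives sampled.

For independent support, report the edge-to-edge cofactor distance, which should be within about 14 Å for efficient electron transfer, along with any published mutagenesis.

These complexes are transient and electrostatically driven, so funnels may be shallow. If the control fails, say that the score alone can't discriminate, and use HADDOCK with published restraints to support the model instead.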